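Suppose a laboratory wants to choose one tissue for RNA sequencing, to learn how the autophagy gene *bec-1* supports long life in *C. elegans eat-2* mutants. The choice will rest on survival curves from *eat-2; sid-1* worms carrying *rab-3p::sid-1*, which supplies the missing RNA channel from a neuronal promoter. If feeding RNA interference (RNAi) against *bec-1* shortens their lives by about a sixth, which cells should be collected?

Test whether the intestine responds to RNAi before committing the sequencing budget to neurons. In *eat-2; sid-1* worms, *rab-3p::sid-1* makes the gut respond too, and intestinal knockdown of autophagy genes shortens *eat-2* life by roughly 10–20%. Sequencing only neurons could therefore miss the responsible tissue.

From hatching, feed empty vector or RNAi against the intestinal gene *elt-2* to this strain, its parent without the transgene, and an RNAi-competent strain. Compare growth.

If the competent strain is unaffected, repair the RNAi and repeat. If the parent is stunted, replace the background. If the transgenic strain is stunted and its parent is not, knockdown reaches the gut.

If only the competent strain is stunted, look for later activity, since the age at which leakage starts is unsettled. First try comparing gut fluorescent reporter silencing with the parent at the assay ages, using age-matched autofluorescence controls. Extra silencing means leakage. The parent itself silences gut green fluorescent protein, so a tie counts only if a further drop would be visible.

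Until the gut is excluded, collect both neurons and intestine.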